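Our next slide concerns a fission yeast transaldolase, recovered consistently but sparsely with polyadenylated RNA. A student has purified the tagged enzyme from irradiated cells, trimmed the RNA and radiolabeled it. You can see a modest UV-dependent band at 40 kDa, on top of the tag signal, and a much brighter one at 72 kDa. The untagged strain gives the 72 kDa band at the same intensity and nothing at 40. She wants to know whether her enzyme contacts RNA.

Crediting the bright band to the enzyme would greatly overstate its labeling. An unexpected band can be a minor, strongly binding form of your protein, and you pursue that when the label depends on the tag and coincides with a tag-reactive species. But this band is just as bright in untagged cells, so it is ordinary purification background. Read the expected position as usual: subtract background from the 40 kDa radioactivity and divide by the tag signal there. That label needs both UV and the tag, which supports RNA binding.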